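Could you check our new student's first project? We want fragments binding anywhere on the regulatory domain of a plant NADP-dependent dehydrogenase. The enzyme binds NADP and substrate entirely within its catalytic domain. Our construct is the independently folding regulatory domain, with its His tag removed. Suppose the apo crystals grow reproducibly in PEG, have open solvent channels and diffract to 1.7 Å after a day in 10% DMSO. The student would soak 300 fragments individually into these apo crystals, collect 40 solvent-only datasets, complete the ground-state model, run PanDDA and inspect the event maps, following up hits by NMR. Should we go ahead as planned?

A PanDDA event is local density that departs from the ensemble of ground-state crystals. A bound fragment would give that, but so could DMSO, a shifted water or a side chain responding to the soak. Forty solvent-only datasets should characterize that background adequately, and the many soaks in which nothing binds will add to it. Completing the ground-state model and inspecting the maps deals with unmodelled features being mistaken for ligands. A fragment could also sit in a pocket that exists only between lattice neighbours, but I would see that from the symmetry mates, and NMR will test binding in solution.

Next I need to consider why a real binder might leave an empty map. With a dehydrogenase, my first worry would be that the pocket only forms once NADP is bound. Here, though, cofactor and substrate bind entirely within the catalytic domain, which is absent, so adding them would complete no site in this construct. The regulatory domain folds independently, and there is no tag left to cover a pocket or create an artificial one.

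Could fragments fail to get in, or wreck the crystals? The channels are open, PEG is generally a friendly soaking medium, and 1.7 Å after a day in 10% DMSO is ample for detecting partial occupancy. Some compounds will precipitate or crack a crystal, but reproducible growth makes that ordinary attrition. Packing may hide some surface or prevent a cryptic pocket from opening. That would matter if the aim were one particular site or an exhaustive map, but binders anywhere on the domain will do. For the same reason, I don't need the hits to alter activity in the whole enzyme at this stage.

I see no risk here beyond the usual chance of a modest hit rate from 300 fragments. The student should go ahead as planned.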